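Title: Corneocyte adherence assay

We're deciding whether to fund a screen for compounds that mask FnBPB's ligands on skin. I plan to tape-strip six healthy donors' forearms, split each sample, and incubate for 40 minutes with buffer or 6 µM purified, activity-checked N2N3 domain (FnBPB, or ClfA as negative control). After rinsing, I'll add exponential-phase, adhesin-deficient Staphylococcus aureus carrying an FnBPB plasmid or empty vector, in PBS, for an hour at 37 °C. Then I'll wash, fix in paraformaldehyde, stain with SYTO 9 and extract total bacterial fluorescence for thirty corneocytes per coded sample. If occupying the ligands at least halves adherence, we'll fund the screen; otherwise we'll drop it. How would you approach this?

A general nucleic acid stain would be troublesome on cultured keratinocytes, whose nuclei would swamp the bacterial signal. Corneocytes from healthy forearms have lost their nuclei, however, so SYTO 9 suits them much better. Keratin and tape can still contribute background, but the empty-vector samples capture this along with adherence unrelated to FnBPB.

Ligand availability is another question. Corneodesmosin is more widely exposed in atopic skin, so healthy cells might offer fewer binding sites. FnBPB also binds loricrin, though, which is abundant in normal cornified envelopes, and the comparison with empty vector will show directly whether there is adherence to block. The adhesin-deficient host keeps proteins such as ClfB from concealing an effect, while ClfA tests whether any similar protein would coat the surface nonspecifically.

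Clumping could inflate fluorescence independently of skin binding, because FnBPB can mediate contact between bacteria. Could the blocker take part in that contact? It is a piece of the same protein, so once bound to skin it might capture FnBPB-bearing bacteria, replacing the sites it covers. Total fluorescence would then stay high despite successful masking, and ClfA would not reproduce the effect.

Zinc favours this kind of association, so principles alone would suggest little trouble in PBS. Experimental results with these domains indicate otherwise, in a way that could not be predicted: without added zinc, FnBPB N2N3 pretreatment can produce clumps and leave adherence about where it started, while ClfB N2N3, another loricrin binder, lowers it. Support for this is limited and the mechanism is unconfirmed, but a false negative here would cancel the screen.

The assay should go ahead with two changes. The funding decision should rest on an added ClfB N2N3 arm, matched at 6 µM for 40 minutes. Clumping should also be scored beside total fluorescence, since new aggregates with an unchanged total would suggest bridging and leave the ligands' role open.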